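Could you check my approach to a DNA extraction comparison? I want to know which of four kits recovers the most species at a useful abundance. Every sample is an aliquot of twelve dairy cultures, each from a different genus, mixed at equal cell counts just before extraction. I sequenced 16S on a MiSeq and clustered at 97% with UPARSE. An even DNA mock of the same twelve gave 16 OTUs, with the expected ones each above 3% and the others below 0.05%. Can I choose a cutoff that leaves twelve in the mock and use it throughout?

Yes, you can. Tuning a cutoff on an even mock causes trouble when the samples are natural communities, such as soil or faeces, whose many rare members fall below a threshold that the mock's members easily clear. Your samples are twelve cultures mixed equally and extracted straight away. They resemble the mock and have no tail of rare species to protect.

First, confirm that the twelve large OTUs match your reference sequences. Then choose a threshold in the gap above the extras, such as 0.1% of a sample's reads, and apply it identically to the mock and every extract. Four faint extras are unremarkable for UPARSE and give you no reason to change pipeline.

Rarefy to a common depth and compare how many expected species each kit recovers. Report their relative abundances as well, since all four kits may find all twelve while differing in how well they break open tough cells. A species that falls below the threshold with one kit counts as poorly recovered, which is what you set out to measure.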